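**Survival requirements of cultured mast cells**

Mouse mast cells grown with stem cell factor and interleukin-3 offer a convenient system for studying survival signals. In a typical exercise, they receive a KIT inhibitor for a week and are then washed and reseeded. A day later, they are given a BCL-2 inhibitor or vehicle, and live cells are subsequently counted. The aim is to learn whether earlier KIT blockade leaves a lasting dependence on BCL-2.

Begin by establishing whether KIT is working during the second treatment. Changing the medium does not guarantee this. If KIT remains suppressed, an apparently lasting change could simply reflect two simultaneous blocks. The vehicle wells would be inhibited too, so neither normalising to them nor correcting for their growth rate would solve the problem.

1. Wash and reseed exactly as in the assay. Take samples immediately, after 1, 3, 7 and 15 days, and at the planned dosing and counting times. Keep stem cell factor exposure the same throughout.
2. Blot phospho-KIT and total KIT, including never-treated and continuously treated cultures. Do not rely on ERK or AKT, which interleukin-3 can activate independently of KIT.
3. Divide phospho-KIT by total KIT to obtain r. Fractional recovery is (r_washed − r_continuous)/(r_untreated − r_continuous). Values near 0 indicate continued suppression, and values near 1 indicate restored phosphorylation.
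4. Set the assay duration with a pilot on previously untreated cells. If the KIT inhibitor acts slowly, lengthen the assay or use IC30.
5. Compare never-treated, continuously treated, newly washed and just-recovered cultures. Use the earliest recovery time, because adaptation may reverse during a longer rest. Record change from initial counts as well as viability relative to vehicle.
6. In recovered cells, titrate the BCL-2 inhibitor with and without KIT inhibitor. Recheck tolerance to KIT blockade, supporting it with caspase activity divided by viable-cell signal.

Heightened killing with KIT active supports a dependence that outlasts inhibition. If that sensitivity disappears together with tolerance, the experiment cannot separate the explanations. Without verified recovery, claim only sensitivity in inhibitor-free medium at the stated time, with suppression possibly continuing.

These precautions are extrapolated from limited evidence with alectinib in lung cancer cells. Your inhibitor may clear promptly, and if the blots show that it does, the original schedule is adequate.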